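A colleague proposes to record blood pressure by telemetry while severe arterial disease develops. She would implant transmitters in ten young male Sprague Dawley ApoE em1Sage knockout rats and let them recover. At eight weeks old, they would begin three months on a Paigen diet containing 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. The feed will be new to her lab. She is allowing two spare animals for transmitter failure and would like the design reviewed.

Two spares will not protect this experiment. The diet causes sudden death in young males of this line within around two weeks, and here those losses could easily be blamed on surgery. Since laboratories do not all see the same survival, she should test hers before implanting anything.

She should give the feed to three or four unoperated knockouts for four weeks or longer, with matched animals on normal diet. Breathing and activity need checking morning and evening under approved humane endpoints, though warning signs can be absent. A death or any distress means ending the diet, euthanizing rats at endpoints and arranging prompt necropsy. A Western diet without cholic acid would then be a candidate for another pilot.

"Does anybody know why they die?" she asks.

"Only in part," the reviewer answers. "The diet and the lack of ApoE are lethal together, but the responsible ingredient remains an open question. The dead rats have fluid throughout their lungs, which could be a cause or a consequence. Hold the surgery until a diet passes, then proceed with monitoring and normal-diet controls."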